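The missing product is in the chloroform layer. An enzyme in yeast membranes attaches the fatty acid ricinoleate to coenzyme A, but the yeast's own enzymes promptly cut it free. Count only the water-soluble product, and you'll rank a favourite substrate as a poor one.

Now take the inhibitor lomitapide. Leave it with crude cell membranes for an hour and its effect can vanish, possibly because bystander enzymes break it down. In both cases, a low reading reflects what happened in the tube before anyone measured.

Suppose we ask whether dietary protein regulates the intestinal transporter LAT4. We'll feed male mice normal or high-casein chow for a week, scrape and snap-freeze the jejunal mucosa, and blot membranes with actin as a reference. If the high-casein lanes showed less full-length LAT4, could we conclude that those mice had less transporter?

Notice that we've made another crude mixture, and enzymes don't stop when we finish collecting. Scraping probably tears cells open among mucus and digestive proteases. Those are our bystanders, and LAT4 is our vanishing product. It would read low, and we can't assume equal losses on different diets. We might mistake digestion for regulation.

So we couldn't conclude that, because scraping can leave LAT4 too degraded for blotting. Isolate villi instead. It's slower, yet the protein is usable and phosphorylation changes remain detectable. Keep everything at 0–4°C, with protease and phosphatase inhibitors. Wipe the opened gut, wash it three times in calcium- and magnesium-free PBS, and give it 30 minutes in 2 mM EDTA. Shake the villi into fresh buffer and pellet them before lysis. Check a pilot blot for fragments before you commit the cohort.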